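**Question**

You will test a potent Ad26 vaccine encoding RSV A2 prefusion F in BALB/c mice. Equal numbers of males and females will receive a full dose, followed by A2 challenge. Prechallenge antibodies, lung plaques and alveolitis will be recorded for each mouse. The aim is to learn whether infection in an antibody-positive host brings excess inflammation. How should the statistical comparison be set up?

**Model answer**

The comparison concerns a subgroup that the experimenter does not assign, namely subjects in which a defence is present but fails. Whenever that defence is close to all-or-none, the subgroup is nearly empty, and an average over all treated subjects describes successful protection instead.

A full dose and a matched strain make this likely here. Comparing vaccinated with mock-vaccinated mice could give a reassuring score drawn wholly from lungs without replicating virus. No statistical model can recover the missing animals, so the design has to supply them first.

Cotton rats offer a starting point. With this kind of vaccine, increasing A2 tenfold yields almost no lung breakthrough in seropositive rats and tends to raise background alveolitis. Breakthrough requires both a heterologous challenge, RSV B Wash 18537 at the usual 10⁵ pfu, and barely immunizing doses of 2×10⁵ to 6×10⁵ viral particles.

Mice may differ, so I would confirm that the B strain replicates adequately in them, then pilot twofold vaccine steps around the point where three quarters seroconvert. Provided that breakthrough appears, I would analyze seronegative infected, seropositive infected and seropositive protected mice separately, comparing each with mock vaccination, prior infection and a formalin-inactivated positive control.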